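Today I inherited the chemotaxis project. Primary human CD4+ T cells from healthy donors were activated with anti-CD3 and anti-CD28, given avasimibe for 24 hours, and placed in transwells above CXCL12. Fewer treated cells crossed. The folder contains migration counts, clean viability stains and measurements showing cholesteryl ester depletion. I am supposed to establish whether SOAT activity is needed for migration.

The ester data tell me that SOAT was inhibited, but they cannot tell me why migration fell. In these very cells, avasimibe also suppresses glucosylceramide synthase (GCS), raising surface ceramide and depleting hexosylceramide roughly as D-PDMP does. That evidence is narrow and doesn't cover migration, so I need my own controls.

I'll split each donor's cells among vehicle, avasimibe, pactimibe and eliglustat, titrating pactimibe to equal ester depletion without toxicity. Should selective GCS inhibition by eliglustat impair migration while pactimibe fails to, I'll favour GCS. The opposite outcome, with normal sphingolipids under pactimibe, would support SOAT. If each impairs it, I'll keep both pathways in play.

I also need esters, free cholesterol, and plasma membrane ceramide and hexosylceramide from every arm. Within each donor, I'll normalise hexosylceramide/ceramide to its vehicle value, so membrane yield drops out. A consistent result below one would suggest a GCS block, which I'll verify in lysates with fluorescent ceramide.

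D-PDMP will be only my biochemical benchmark, since it disturbs too much else for matching migration to prove anything. Meanwhile, my summary will describe an avasimibe effect, with GCS still open.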